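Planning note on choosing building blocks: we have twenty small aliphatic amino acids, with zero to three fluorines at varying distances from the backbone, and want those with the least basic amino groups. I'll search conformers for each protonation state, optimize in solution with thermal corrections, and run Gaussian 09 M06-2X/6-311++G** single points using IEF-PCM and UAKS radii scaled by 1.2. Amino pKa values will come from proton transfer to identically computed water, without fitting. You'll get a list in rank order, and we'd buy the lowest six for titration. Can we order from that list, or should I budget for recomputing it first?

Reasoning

The weakest number in this scheme is the water reference. A continuum describes hydronium solvation poorly, so your absolute pKa values could be off by many units. But that term is identical for all twenty compounds, and it drops out of a ranking, as does any shared standard state error.

The cavity deserves more thought, because scaling the radii also changes how strongly charges are stabilized. Larger cavities weaken solvation of ammonium and carboxylate groups, which can shift the values and exaggerate their spread. Still, you are comparing the same ionizing group across small, similar molecules, so I expect that mostly to change the offset and slope. United atom radii depend on the local bonding, and fluorinated carbons may carry somewhat different errors, but those carbons appear on both sides of each deprotonation, allowing substantial cancellation.

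Could the structures scramble the order? Gas phase optimization can collapse zwitterions, but you are optimizing in solution. Contacts between fluorine and ammonium can favour particular conformers, but you search each protonation state separately. Some overstabilization of those contacts may remain, probably enough to swap close neighbours.

Against that noise, the chemical signal is large. A fluorine on the carbon beta to nitrogen typically lowers the pKa by more than one unit, additional fluorines lower it further, and the effect fades with distance. M06-2X with that basis should capture this inductive pattern well. The sixth and seventh compounds might trade places, but they would then probably be similarly useful, and titration will supply the real values.

I'm fairly confident the ranking is adequate for this purchase. Order the lowest six from the list, without budgeting for recomputation.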